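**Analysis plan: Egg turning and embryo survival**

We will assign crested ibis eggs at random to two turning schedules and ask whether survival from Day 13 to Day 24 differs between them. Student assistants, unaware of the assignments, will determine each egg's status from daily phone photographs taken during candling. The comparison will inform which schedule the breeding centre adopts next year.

**Status scoring.** Assistants will use reference images to record the blunt-end air-cell edge, the sharp-end shadow and vessels. In such photographs, a sharp edge strongly favors life, and a distinctly bounded, uniformly dark shadow supports it. The edge sharpens over Days 7–12, so blurring within our window favors death or infertility.

Loss of visible vessels will not define death. Vessels regress after about Day 20, and that definition would create false late deaths in both groups.

**Confirmation.** About one novice call in five or six is expected to be wrong. Suspect eggs will therefore remain incubated and be recandled for arrested growth, shifting shadows and fluid entering the air cell on tilting. Later growth or hatching will override a call of death.

**Comparison.** Blurring may reflect decay and lag behind death, so its onset will not serve as an exact death date. For each schedule, we will divide the number alive on Day 24 by the number alive on Day 13, using the confirmed classifications, and report the difference with its 95% confidence interval.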